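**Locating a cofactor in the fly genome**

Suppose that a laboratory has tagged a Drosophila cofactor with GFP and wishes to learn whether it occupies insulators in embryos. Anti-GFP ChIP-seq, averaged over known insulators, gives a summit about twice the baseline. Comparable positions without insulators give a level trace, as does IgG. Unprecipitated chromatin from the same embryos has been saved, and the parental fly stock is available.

The summit reflects both what the antibody captured and how much DNA those sites supplied. Distinctive chromatin can supply a two- or threefold excess unaided. Correcting mappability does not remove this excess, and neither sparse IgG reads nor positions with ordinary chromatin reliably expose it.

The essential step is to sequence the saved chromatin as input, matching the ChIP in depth and processing. Sum reads in bins across insulators and across comparison positions, and draw all four curves. Next, divide the ChIP-to-input ratio at insulators by that at the comparison positions. Assess each bin with Fisher's exact test, using site class as rows and ChIP and input counts as columns. Shuffle the site labels to check the false-positive rate. A quotient close to one indicates no detectable enrichment beyond input.

A higher quotient remains provisional. It may come from a trough in input, so examine that curve first. Many fly insulators also lie near active promoters, which can appear enriched without the target protein. Repeat the ChIP with the same anti-GFP antibody in untagged parental embryos, and require the enrichment to disappear before concluding that the cofactor is present.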